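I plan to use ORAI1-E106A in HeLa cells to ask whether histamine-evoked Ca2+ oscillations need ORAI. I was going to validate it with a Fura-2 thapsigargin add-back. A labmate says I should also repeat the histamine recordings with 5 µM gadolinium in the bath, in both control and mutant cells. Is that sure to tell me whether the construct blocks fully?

Yes, in the functional sense, provided your cells respond and Gd3+ makes the controls run down. It does cause rundown in carbachol-stimulated HEK293 cells, as does deleting all three ORAI isoforms, although the advice does not come from weighing it against other ways of verifying block. You need to confirm that rundown with HeLa cells and histamine.

Without those recordings, you could mistake partial inhibition for ORAI independence. Pore mutants wipe out the HEK293 add-back but leave some oscillations, whereas E106Q largely silences oscillations in HSG salivary cells. The add-back cannot tell you which pattern you will get.

Pick a histamine dose that makes most controls oscillate, and image your four groups for 15 minutes, scoring only verified expressers in the mutant dishes. Troubleshoot if a group lacks its first spike or treated controls keep going. Don't raise Gd3+ to 1 mM, where it blocks extrusion too and maintains spiking.

Fewer late spikes in mutant cells given Gd3+ means partial block. If the mutant fades like treated controls and Gd3+ makes no difference, go ahead and call it functionally complete under your conditions.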